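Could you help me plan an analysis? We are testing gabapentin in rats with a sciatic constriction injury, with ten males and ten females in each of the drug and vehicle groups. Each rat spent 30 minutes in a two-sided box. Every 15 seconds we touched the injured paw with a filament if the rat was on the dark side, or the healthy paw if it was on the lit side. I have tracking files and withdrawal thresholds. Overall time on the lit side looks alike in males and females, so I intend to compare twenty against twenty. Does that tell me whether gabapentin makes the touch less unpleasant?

Before combining them, find out whether your vehicle males and your vehicle females each learned to leave the dark. Matching totals cannot tell you. A rat climbing steadily from 20% to 40% in the light has the same total as one sitting at 30%.

In mice, one protocol can produce avoidance in males and none in females. The evidence is thin and may not extend to rats, so let your controls decide. If one sex never avoids, gabapentin has nothing to reduce there, and pooling would roughly halve a real effect.

1. Divide each session into six five-minute bins. Plot every rat's percent time in light by sex and treatment, without accumulating across bins.
2. Calculate each rat's shift as bin six minus bin one.
3. Examine the vehicle rats one sex at a time. They should favor the dark overall but move progressively toward the light. Look at the mean shift, its confidence interval and the number of rats that rise. This is the deciding step.
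4. Fit a mixed model to the binned values, with treatment, sex, bin, all interactions and a random effect for rat. A sex-by-bin interaction argues against combining, although groups of ten can easily miss one.
5. Pool only if both sexes pass and behave alike. For a sex that fails, show the data and call the gabapentin effect inconclusive.
6. Wherever controls pass, estimate the gabapentin shift minus the vehicle shift, with a confidence interval. A negative difference indicates reduced avoidance. Significance in one group and not the other is insufficient.
7. Check crossings for sedation, bearing in mind that they can follow time in light. Analyze your thresholds too, since they can reveal relief where avoidance fails, and reduced sensitivity could itself explain reduced avoidance.

Should a sex fail, pilot stronger or more frequent stimulation with sham and unstimulated controls, and size the repeat from that pilot's variability.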